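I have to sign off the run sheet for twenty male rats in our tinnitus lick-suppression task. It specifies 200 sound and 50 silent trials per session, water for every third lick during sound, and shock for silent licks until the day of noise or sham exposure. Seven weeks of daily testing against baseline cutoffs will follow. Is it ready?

The word "until" bothers me. We would calibrate with a penalty in place and then measure without it. Suppression learned from consequences wears off when they stop, because the animal keeps learning during the test.

Our cutoff will describe a rat that still expects shock. Once that expectation fades, ordinary rats will exceed it, and I'd be recording tinnitus in shams. I can't sign this yet.

I'll amend the sheet so that the final training schedule continues unchanged for every rat. It will specify the lowest one-second shock that breaks spout contact, never in the first two seconds of silence, on at most half of silent licks. The caps will be two per preceding band and ten per session. Tinnitus-like licking is known to be able to outlast this mild schedule, and it should keep our shams at or below about one lick per silent trial.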